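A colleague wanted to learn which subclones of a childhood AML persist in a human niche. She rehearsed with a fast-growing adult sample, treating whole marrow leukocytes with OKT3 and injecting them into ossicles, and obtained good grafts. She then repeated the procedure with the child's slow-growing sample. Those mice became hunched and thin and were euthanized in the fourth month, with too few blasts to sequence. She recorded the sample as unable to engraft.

That verdict is premature. The illness suggests graft-versus-host disease, so she should stain any saved tissue for human CD3. Antibody pretreatment alone can leave T cells able to expand after local injection, forcing sacrifice before slow AML emerges. Her rehearsal could have concealed this, since aggressive leukemia appears to hold T cells down.

The main correction is to use the tail vein. Cells given this way reach ossicles about as effectively, with no irradiation needed. Once ossicles are 4–8 weeks old, she should incubate leukocytes for 15–30 minutes with 1 µg OKT3 per million and inject 0.4–1.0 million unwashed cells. Keeping the local route would require physically removing T cells.

She should monitor welfare, track CD3 and myeloid markers separately each month, and aim for 30 weeks. Blasts sorted from individual ossicles can then be compared with the input by variant allele frequency.

This advice rests on little evidence, and experience elsewhere varies. She should check it on the child's sample before expanding the cohort.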